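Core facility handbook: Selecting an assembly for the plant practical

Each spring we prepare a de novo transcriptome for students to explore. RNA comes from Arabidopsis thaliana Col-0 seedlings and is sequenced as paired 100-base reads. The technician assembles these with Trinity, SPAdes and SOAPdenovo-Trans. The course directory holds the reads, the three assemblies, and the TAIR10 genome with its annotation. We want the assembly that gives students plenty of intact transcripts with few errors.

Extra care over scoring is needed when a species has no genome and read-based scores must stand in for the truth. RSEM-EVAL then tends to reward completeness despite duplication and misassembly, while TransRate tends to reward lean, correct assemblies despite fragmentation. Choosing one score can amount to choosing the winner. Labs differ on how strongly this happens, so on such projects check both rankings against full-length recovery and redundancy.

Here the seedlings are Col-0, the accession represented by TAIR10. Recovery and errors can be measured directly, and no read-based score has to settle anything. Use the ordinary reference-based evaluation.

1. Remove contigs shorter than 200 bases from all three assemblies. A shared cutoff prevents different output defaults from distorting the comparison.
2. Confirm that the genome and annotation use the same coordinates and chromosome names. Otherwise, correctly assembled genes may go uncounted.
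3. Run rnaQUAST on the three files together, supplying the genome and annotation. This subjects every candidate to the same alignment settings.
4. Compare the numbers of genes and isoforms assembled to at least 95% of their length. Use the assembled counts, which require a single contig, because the covered counts pool pieces. Do not expect every annotated gene, since seedlings express only some of them.
5. Read the misassembly counts and duplication ratios in the same report. These reveal false joins and repeated sequence that would confuse students.
6. Keep the assembly with strong full-length recovery and few misassemblies, using lower duplication to separate close candidates. Those are the properties the practical needs.
7. Save the report, software versions and commands beside the chosen file, so next year's technician can repeat the selection. The assembly is then ready for class.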